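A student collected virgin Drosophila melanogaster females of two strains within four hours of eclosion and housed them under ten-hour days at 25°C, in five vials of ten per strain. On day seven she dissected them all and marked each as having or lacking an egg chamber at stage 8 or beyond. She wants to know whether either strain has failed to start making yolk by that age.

The incubator was at 25°C. Near 11°C, young females under short days show an early rise in yolk, a low near three weeks and a rebound, so locating arrest takes several sampling dates. These flies were never chilled, and normal females should all have yolk by day seven. One endpoint therefore answers the question.

Each female contributes a yes or a no, so k positives among n females give p = k/n. Report this for each strain with an exact binomial interval, check that the vials agree, and read a clear shortfall as delayed or impaired yolk production.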